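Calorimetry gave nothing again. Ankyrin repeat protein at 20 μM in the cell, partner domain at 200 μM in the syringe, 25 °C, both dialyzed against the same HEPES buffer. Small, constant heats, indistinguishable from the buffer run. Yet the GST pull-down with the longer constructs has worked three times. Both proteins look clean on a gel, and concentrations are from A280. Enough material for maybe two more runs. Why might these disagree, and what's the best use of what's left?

My best bet is that the shorter constructs lack part of the binding site, since you changed constructs as well as methods. Flanking segments often supply much of the affinity, and trimming an ankyrin protein's capping repeats can destabilize it without showing on a gel.

Next, binding may simply be weak. With a Kd of 100 μM or more, your concentrations give small, nearly constant heats, while dimeric GST packed on beads can still retain a partner. Third, the binding enthalpy may be near zero at 25 °C, which hides even a tight interaction. Finally, the pull-down could reflect stickiness or bridging by nucleic acid, so include GST alone and a nuclease treatment if you haven't.

Before any more calorimetry, spend a few tens of micrograms on a competition experiment. Repeat the working pull-down in your HEPES buffer, with and without the short, untagged version of the prey protein or bait at 50 to 100 μM in a small volume, testing each separately. If both compete, the short constructs can bind. If one fails, it is your suspect. Analytical gel filtration of the two short proteins mixed is a useful alternative, as coelution shows binding, although weak complexes can separate on the column.

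If they compete well or coelute, run the ITC at 10 °C, because binding enthalpy usually changes substantially with temperature. If that gives a curve, use the last run to refine it. If competition is only partial, pool everything into one run at 10 to 15 °C, with 50 to 100 μM in the cell and 1 to 2 mM in the syringe if amounts and solubility allow. Fix the stoichiometry at one when fitting a shallow curve.

If there is no competition, save the material and make the longer constructs with the GST removed. Should supply remain limiting, thermophoresis or biolayer interferometry needs far less protein. Keep your spent cell contents too, since they can go straight onto gel filtration.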